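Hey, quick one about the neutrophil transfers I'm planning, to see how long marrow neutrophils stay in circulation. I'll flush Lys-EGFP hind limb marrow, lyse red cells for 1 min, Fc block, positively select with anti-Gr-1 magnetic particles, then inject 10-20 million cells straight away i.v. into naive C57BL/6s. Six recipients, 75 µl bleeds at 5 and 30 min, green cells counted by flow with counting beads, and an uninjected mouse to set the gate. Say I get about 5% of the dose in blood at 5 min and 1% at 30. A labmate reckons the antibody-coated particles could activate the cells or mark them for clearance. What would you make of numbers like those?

I wouldn't take those numbers as normal circulation time, because your labmate's concern is a serious one. Anti-Gr-1 is used to deplete neutrophils in vivo, and you'd be injecting cells still coated with it, crosslinked on particles. That favours activation, lung trapping and liver uptake within minutes. Fc block in the tube won't protect them from the recipient's macrophages, and all six mice share the problem.

Untouched marrow neutrophils also leave blood quickly by marginating and homing to marrow, so you can't tell how much of the loss is artefact. Switch to negative selection, add later bleeds, and run a Gr-1-selected group alongside if you want to measure the difference.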